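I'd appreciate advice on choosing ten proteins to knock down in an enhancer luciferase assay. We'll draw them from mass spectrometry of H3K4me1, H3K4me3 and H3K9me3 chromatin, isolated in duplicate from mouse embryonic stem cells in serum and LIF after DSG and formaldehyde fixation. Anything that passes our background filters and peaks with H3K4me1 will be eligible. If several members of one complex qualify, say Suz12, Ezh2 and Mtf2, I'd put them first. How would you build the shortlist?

Don't give those three a place on their H3K4me1 scores. They belong to PRC2, which under your conditions scores just above its H3K4me3 level with H3K4me1, while ChIP-seq locates it at promoters. Subunits travel together, so you could spend three assays on one mistaken call.

1. Annotate every Polycomb subunit in the candidate sheet.
2. Work out H3K4me3/H3K4me1 for all proteins in both replicates.
3. Confirm that Polr2a, a promoter binder, separates from Esrrb, an enhancer binder. If it doesn't, troubleshoot the isolations before choosing anything.
4. Treat PRC2 as promoter-bound if it plainly favours H3K4me3. For a near tie or an H3K4me1 lead, use its ChIP-seq location, and leave it off the shortlist if you can't check.
5. Set aside other narrow winners as ambiguous until ChIP-seq settles them. There is no agreed definition of narrow, so take your first guide from the margins of calls that existing ChIP-seq contradicts.

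Then fill your ten places from the remaining proteins with a clear H3K4me1 advantage.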